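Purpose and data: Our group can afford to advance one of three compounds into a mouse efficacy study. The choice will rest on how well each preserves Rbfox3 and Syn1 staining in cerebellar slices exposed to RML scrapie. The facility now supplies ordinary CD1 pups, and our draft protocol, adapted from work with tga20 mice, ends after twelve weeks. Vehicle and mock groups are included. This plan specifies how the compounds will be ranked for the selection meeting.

The switch to CD1 donors matters most, because they lack the excess prion protein that makes tga20 slices degenerate quickly. Expect something close to the intact mouse's course: prion load peaks after about eleven weeks, while loss of neurons and synapses takes about twenty to show. A twelve-week ranking could send a compound into animals on noise alone.

The selection meeting will follow a day 168 primary harvest, supported by day 140. Those dates receive most replicates, with small monitoring samples on days 28, 56, 84 and 112. Sound cultures survive that long, and we will keep spares.

For each marker, a slice's value will be its mean stained area in three granule-layer fields. We will first establish that infected vehicle slices have lost signal against same-age mocks. We will then rank compounds by (treated − vehicle)/(mock − vehicle), with confidence intervals. If the denominator is indistinguishable from zero, no compound will be chosen or rejected.

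Support for these dates is limited, so our monitoring samples will check whether damage starts sooner.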